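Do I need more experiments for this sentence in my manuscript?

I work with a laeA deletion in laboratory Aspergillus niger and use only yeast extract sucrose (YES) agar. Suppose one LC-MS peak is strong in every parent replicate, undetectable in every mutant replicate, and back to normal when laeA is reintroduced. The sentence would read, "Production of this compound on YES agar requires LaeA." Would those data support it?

They would. The known difficulty with YES concerns compounds that remain in the mutant. In the N402 lineage, some metabolites persist on YES after laeA is deleted even though they are largely lost on Czapek yeast autolysate agar. Anyone calling a compound independent of LaeA therefore needs at least two contrasting media on which the parent makes it.

Your peak disappears, so that concern does not apply. Masking can hide a dependence, which means it undermines only negative results. A clear loss across replicates shows that the mutant differs from its parent, and recovery on reintroducing laeA ties the difference to that gene. Whatever another medium showed, it would not overturn what happens on YES.

Present the peak areas for parent, mutant and complemented strain side by side, show the individual replicates, and state the detection limit and growth conditions. Your wording already names the medium and makes no claim that LaeA acts directly on the pathway.

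Keep the sentence as written and submit without adding a second medium.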